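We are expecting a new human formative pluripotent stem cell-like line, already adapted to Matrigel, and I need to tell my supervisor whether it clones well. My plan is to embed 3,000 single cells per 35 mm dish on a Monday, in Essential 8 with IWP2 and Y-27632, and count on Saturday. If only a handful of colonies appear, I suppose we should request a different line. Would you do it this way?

I would change the medium before judging the line. Under those sparse conditions, single cells die despite Y-27632, so even a good line could give you a nearly empty dish. Adding albumin lifts survival to about the level that CloneR provides.

On Monday, dissolve 100 mg of human serum albumin in complete Essential 8 for each 10 mL of medium, and filter-sterilise. Add Y-27632 to 10 µM and IWP2 to 2 µM. Mix 3,000 cells in 100 µL of this with 100 µL of Matrigel, allow 30–60 minutes at 37°C, and add 3 mL of the medium. Keep all the supplements present until Saturday.

The benefit varies from lab to lab, so seed three dishes this way and three without albumin. For each, divide the colony count by 30 to get percentage efficiency. You can drop albumin if both sets thrive. If neither does, try CloneR and review your dissociation, density and Matrigel lot.

Base your recommendation on the cultures given albumin, and do not reject the line for failing with Y-27632 alone.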